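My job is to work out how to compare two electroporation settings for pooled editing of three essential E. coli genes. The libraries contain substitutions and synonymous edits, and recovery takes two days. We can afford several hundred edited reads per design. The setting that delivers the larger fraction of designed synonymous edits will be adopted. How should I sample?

The obvious fear is that unedited cells will swamp the sequencing, but our depth is already budgeted in edited reads.

The convenient moment is right after recovery, when mere presence can pass for success before function has been properly tested. Defective variants of essential genes do linger then, probably on spare enzyme capacity, and disappear at gene-specific rates. To compare tolerance I'd need roughly 15 further generations and a common plateau.

They may well linger in these pools. However, they enter neither my numerator nor my denominator. Synonymous edits leave the protein sequence unchanged, and I'm asking only whether they were installed, which presence answers directly.

I'll therefore sequence straight after recovery, with no added passages. For each gene I'll match depth between settings, divide detected synonymous edits by those designed, and adopt the setting with better coverage, hoping for around 96%.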